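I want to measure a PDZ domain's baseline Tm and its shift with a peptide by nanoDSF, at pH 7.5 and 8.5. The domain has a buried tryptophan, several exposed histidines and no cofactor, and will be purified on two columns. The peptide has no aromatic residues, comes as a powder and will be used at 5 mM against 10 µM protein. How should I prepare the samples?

Most people would first worry about ligand fluorescence, but a peptide without aromatic residues won't compete with your tryptophan.

I would look harder at treating the sample with no additions as a sample with nothing bound. Columns separate a protein from other proteins much more reliably than from small things that cling to it, and whatever clings to the folded state makes it last to a higher temperature. A reagent used in great excess can also deliver a meaningful dose of its impurities.

Your histidines can bind metal at both pH values, and just 0.1 mol% in the peptide would supply half an equivalent. The baseline could come out high, or the peptide could get credit for a metal's effect. How often this happens is not established.

Since a protein with no known metal site can still be stabilised by stray zinc or a similar ion, prepare untreated and stripped samples side by side. Wash Chelex and equilibrate it in each buffer until the pH is steady, because fresh resin is alkaline. Treat protein, buffer and peptide separately at about 50 mg/mL for an hour. Remove the resin, transfer to metal-free plastic, and recheck pH and concentration. Melt both sets, with and without peptide, in triplicate at each pH. If treatment lowers Tm, add back one equivalent of zinc to help distinguish metal removal from damage. Take both baseline and shift from the treated samples.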